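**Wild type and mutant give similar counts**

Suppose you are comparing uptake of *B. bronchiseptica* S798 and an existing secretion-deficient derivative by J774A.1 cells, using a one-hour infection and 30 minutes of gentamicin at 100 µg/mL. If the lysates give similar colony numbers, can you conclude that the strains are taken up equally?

Extracellular survivors could be masking a difference, because wild-type recovery is only about 0.01%. Complete killing in 30 minutes takes roughly 1 mg/mL, if anecdotal experience holds.

Test each full inoculum without cells at 0, 0.1, 0.3 and 1 mg/mL for 30 minutes, then wash and plate it all. Untreated controls must grow. Repeat your comparison at the lowest dose clearing both strains, extending exposure and retesting if none does. Damaged macrophages let gentamicin in, so accept counts only when lactate dehydrogenase release resembles that of uninfected wells.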